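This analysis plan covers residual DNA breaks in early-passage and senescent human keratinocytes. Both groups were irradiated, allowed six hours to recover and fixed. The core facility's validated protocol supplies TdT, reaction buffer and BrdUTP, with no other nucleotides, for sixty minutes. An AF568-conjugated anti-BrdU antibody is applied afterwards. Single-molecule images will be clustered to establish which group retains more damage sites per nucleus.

Labelling will follow the facility protocol unchanged. Ends can escape detection when a cumbersome dye-linked dUTP has to compete with natural nucleotides, which is the reason for dye-rich, 12-hour reactions. Our AF568 is carried by the antibody, while TdT handles compact BrdUTP without any competitor, so that reason does not apply. Both groups will be stained in parallel and clustered with identical settings. After deducting the background seen when TdT is omitted, we will compare detected sites per nucleus across independent cultures.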